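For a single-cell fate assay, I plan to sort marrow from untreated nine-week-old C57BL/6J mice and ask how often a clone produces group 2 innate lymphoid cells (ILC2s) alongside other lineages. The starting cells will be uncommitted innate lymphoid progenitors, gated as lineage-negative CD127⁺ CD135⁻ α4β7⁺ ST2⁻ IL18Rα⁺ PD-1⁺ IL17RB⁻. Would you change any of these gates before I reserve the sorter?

Surface α4β7 differs by stage in resting adult C57BL/6J marrow: it is high on uncommitted progenitors and low on early and late ILC2 precursors. Requiring it therefore loses cells when the target is the late, PD-1⁻ IL17RB⁺ precursor.

You are collecting the uncommitted progenitors, which are bright and sit within the positive gate. Whatever their descendants express in culture has no bearing on their recovery at the sorter. You are also already removing ILC2s with ST2. Keep the α4β7⁺ gate and sort as planned.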